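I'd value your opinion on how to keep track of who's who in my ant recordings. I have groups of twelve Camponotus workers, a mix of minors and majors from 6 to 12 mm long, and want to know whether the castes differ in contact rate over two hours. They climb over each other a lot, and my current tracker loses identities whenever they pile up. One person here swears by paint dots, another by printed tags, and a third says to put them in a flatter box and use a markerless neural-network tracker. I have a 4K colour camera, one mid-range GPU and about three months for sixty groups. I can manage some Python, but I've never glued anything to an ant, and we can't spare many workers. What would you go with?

I'd go with paint dots. They're easy to learn, rarely cost you a worker, and let you recover identities after every pile-up. I'd skip the flatter box, because a ceiling low enough to stop minors climbing would pin or hinder the majors, creating a caste difference of its own.

Use enamel or Uni Paint markers in four well-separated colours, with one dot on the thorax and one on the gaster, giving sixteen codes. Chill each ant just until still, apply the paint with a pin, avoiding joints and spiracles, and let it dry before she rejoins the others. Allow a day's recovery, and rotate codes across castes.

Film at 15 to 25 frames per second in an open arena with Fluon-coated walls, diffuse light and fixed white balance. Train SLEAP on a few hundred frames, including pile-ups, then assign identities by colour on either side of each pile. Define contacts from head-to-body distance, since centre distances are biased by size, and treat the group as your replicate.

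Pilot two groups in the first fortnight, checking paint retention, processing time and agreement with hand scoring. If individual codes prove troublesome, one colour per caste still gives you average contact rates. Printed tags are better for following individuals over weeks, but gluing up to 720 ants is a lot to take on for two-hour recordings.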